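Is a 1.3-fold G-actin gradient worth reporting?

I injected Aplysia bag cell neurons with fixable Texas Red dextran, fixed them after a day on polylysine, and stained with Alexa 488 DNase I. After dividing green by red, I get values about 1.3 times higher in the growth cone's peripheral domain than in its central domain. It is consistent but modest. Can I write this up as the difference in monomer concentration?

The real difference may be larger. DNase I binds pointed ends and mitochondria as well as monomer. Although you might expect the filament-rich periphery to suffer most, the non-extractable signal tends to be highest in the center. Mitochondria there add probe and displace dextran, inflating the value you divide by. Support for this pattern is limited, so measure it in your neurons by permeabilizing sisters before fixation.

Use two groups of about twelve cones per condition, repeated over several cultures. Process one by formaldehyde fixation and then permeabilization. Put the other, still living, into 1% Triton X-100 with 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, and phalloidin and taxol at 10 µM each. Bring this to about 1000 mOsm with salts and sucrose beforehand. After 3–5 minutes, wash once and fix. Label both groups with 5 µg/mL DNase I, use the same acquisition settings and subtract background.

In the fixed-first cones, discard pixels with almost no red signal, take R = green/red, and calculate E = R(periphery)/R(center). Then find each domain's residual fraction, f = mean green in extracted cones/mean green in fixed-first cones. Red plays no part in f because the dextran washes away.

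Publish E with both fractions. Higher central f suggests that 1.3 is conservative, while higher peripheral f puts the gradient in doubt. You can estimate soluble actin with R × (1 − f) and bootstrap both groups for an interval. Hypothetical fractions of 0.1 peripherally and 0.4 centrally would turn 1.3 into 1.95. Show both numbers, because this correction has not been validated and presumes that extraction removes every monomer and spares other sites.

Finally, check in one fixed cell that permeabilization removes dextran evenly, and try six minutes of 500 nM jasplakinolide, which should level a turnover-driven gradient. Avoid claims about absolute or polymerization-competent concentrations.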